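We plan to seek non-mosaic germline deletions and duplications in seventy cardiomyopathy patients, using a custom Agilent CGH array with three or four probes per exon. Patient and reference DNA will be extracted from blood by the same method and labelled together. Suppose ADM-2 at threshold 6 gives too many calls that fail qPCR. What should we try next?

Most people would suspect mismatched sample and reference preparation, but yours will be handled alike.

Be careful of the obvious next move, which is to raise the bar that candidates must clear before being tested. When that bar depends on size, real but small cases vanish unexamined. Fly geneticists meet this when they keep only mutants with a visibly altered PCR band: a line with a normal band can still lack the protein, possibly through a tiny lesion elsewhere.

Your easily discarded cases are single-exon variants. ADM-2 scores scale with amplitude times the square root of probe count, so these often only scrape past 6, whereas a shallow fifty-probe artifact can exceed 8. Moving to 8 can halve your true calls with little gain in precision, leaving carriers reported as negative.

Stay at 6, with Fuzzy Zero off, and accept intervals down to two probes whose absolute mean log2 ratio exceeds 0.3. Then demand that a third of the probes, or two in a three-probe call, reach +0.5 for gains or −0.8 for losses. Shallow artifacts seldom get that near a full copy change. Have two readers inspect every profile, including uncalled targets, before choosing candidates for qPCR.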